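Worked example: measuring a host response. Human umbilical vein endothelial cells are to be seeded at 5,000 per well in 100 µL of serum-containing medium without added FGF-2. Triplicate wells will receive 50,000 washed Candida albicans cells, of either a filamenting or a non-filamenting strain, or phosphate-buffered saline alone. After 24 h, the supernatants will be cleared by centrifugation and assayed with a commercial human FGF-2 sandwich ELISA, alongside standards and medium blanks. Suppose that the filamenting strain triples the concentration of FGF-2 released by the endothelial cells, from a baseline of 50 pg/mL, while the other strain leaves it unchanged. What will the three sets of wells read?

FGF-2 starts inside the endothelial cells and leaves by unconventional secretion or through damaged membranes. A concentration of 50 pg/mL in 100 µL is 5 pg per well, or 1 fg per seeded cell, and tripling it requires 3 fg per cell. These are plausible amounts for cells that store FGF-2, and the ELISA will count it whichever way it escapes.

Once outside, some FGF-2 binds heparan sulfate on cells and matrix, and some unfolds at 37 °C. Those losses also occur in control wells and are already reflected in the baseline concentration. The question is whether the fungus adds a further loss, by digesting the protein or carrying it into the pellet. Erasing the rise would require removing two thirds of it. Candida's secreted aspartic proteases mostly work best at acidic pH, and buffered medium with serum offers a vast excess of competing protein for both digestion and nonspecific adsorption. A loss that large is therefore unlikely, and soluble FGF-2 stays in the supernatant during centrifugation.

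At the plate, soluble fungal material could in principle add signal. To mimic the response, it would have to bridge both antibodies, survive washing and contribute the equivalent of 100 pg/mL. Candida has no FGF-2 homologue, and there is no particular reason for its mannans or glucans to bridge this antibody pair. Any background from the serum is shared by all wells and shows up in the medium blanks.

After blank correction, the wells should read about 150 pg/mL with the filamenting strain, about 50 pg/mL with the non-filamenting strain and about 50 pg/mL with saline alone.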